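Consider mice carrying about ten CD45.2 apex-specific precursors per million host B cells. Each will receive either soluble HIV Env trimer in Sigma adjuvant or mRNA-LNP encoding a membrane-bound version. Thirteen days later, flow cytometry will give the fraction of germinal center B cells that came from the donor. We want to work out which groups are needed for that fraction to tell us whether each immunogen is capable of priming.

Convention puts both products into muscle, but this confounds the protein's ability with its delivery. A donor cell is counted only if its epitope reaches it and then activates it. Zero can mean that either step failed. Equal routes need not give equal delivery: this formulation can prime poorly intramuscularly while the identical dose succeeds intraperitoneally, for reasons still untested.

It follows that ability should be tested with 10 μg intraperitoneally, counting splenic cells. Leave mRNA intramuscular, counting inguinal nodes. Since the evidence is narrow, add intramuscular protein to check route dependence yourself.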